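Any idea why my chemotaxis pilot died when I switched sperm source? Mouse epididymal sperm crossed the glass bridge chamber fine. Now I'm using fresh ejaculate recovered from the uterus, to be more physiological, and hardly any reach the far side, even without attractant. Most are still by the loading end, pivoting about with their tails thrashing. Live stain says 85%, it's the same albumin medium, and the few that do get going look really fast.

They're most likely stuck to the glass by their heads. Pivoting with a thrashing tail is typical of tethering. Albumin keeps epididymal mouse sperm free, but most fresh ejaculated sperm stick despite it, probably because seminal secretions alter their surface. Your live stain and the fast escapees suggest the cells themselves are healthy.

To check, put some in a deep, warm drop and focus above the bottom, then gently draw medium past the pivoting cells on a slide. Free swimming in the drop, with heads anchored on the slide, confirms adhesion. Sperm moving together in strands are caught in mucus or plug material. Free cells tumbling with deep, asymmetric bends are probably hyperactivated, which is my last bet.

For the next run, I'd do the following:

1. Coat the bridge and coverslip, as a BSA block may not be enough. Try dipping the warm, clean glass in molten 0.5 to 1% agarose in water, drain and dry to a thin film, then rehydrate with medium at 37°C. If they still stick, check for gaps or try poly-HEMA.
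2. Collect at a fixed time, about 30 to 60 minutes after mating, and flush gently with warm medium, avoiding the plug.
3. Let the sperm swim up from the flush for 15 to 20 minutes at 37°C, leaving mucus and debris behind. If the yield is poor, spin through 45% Percoll and wash once at about 300 g for five minutes. Cleaning up the sperm won't remove all the bound protein.
4. Load about one million per ml, and compare raw and cleaned uterine sperm on coated and uncoated glass without attractant. Aim for about 10% attached or less, with tails still beating normally. Include epididymal sperm to confirm that the chamber still works, but judge the coating on fresh uterine sperm.

If it turns out to be hyperactivation, expect fewer crossings and score track direction relative to the gradient instead. If sticking proves stubborn, go back to epididymal sperm while you establish the assay.

Once they cross, give both sources comparable capacitation time, usually 60 to 90 minutes, because chemotactic responses depend on it. You'll still need the coating, since many ejaculated sperm stay sticky for longer than that. Include a uniform-attractant control too, as anything that merely speeds sperm up or unsticks them will look like attraction.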